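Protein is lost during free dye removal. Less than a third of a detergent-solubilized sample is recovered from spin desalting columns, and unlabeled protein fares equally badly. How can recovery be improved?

The likeliest cause is too little detergent in the column, so the protein aggregates or sticks as it enters the resin. Equilibrate with three or four washes of complete sample buffer, with detergent at two to three times its critical micelle concentration or more (0.02 to 0.05% for DDM). Since unlabeled protein is lost too, leave the labeling chemistry alone.

If the column already contains detergent, consider these causes in order:

- The protein may be adsorbing to the resin, especially below about 0.1 mg/mL. Load it nearer 1 mg/mL, include 150 to 300 mM NaCl, and try a different resin. If carrier protein is acceptable, block with BSA and wash thoroughly.
- The load may be too small for the bed. Use the smallest suitable column, follow the specified spin settings, and add the recommended buffer chase.
- The protein may already be aggregated. Spin an aliquot at 100,000 g for 20 minutes. If much of it pellets, try 10% glycerol, added lipid or a milder detergent.

To find the cause quickly, run unlabeled aliquots through your current procedure, a detergent-equilibrated column, and one that is also BSA-blocked. Compare equal fractions of input and eluate by SDS-PAGE, without boiling, which aggregates many membrane proteins. Collect a second buffer spin separately, since protein appearing there points to incomplete elution.

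If recovery stays below about 70%, switch to affinity capture. Bind tagged protein to a small amount of resin, wash with 20 to 30 bed volumes of detergent buffer until the washes stop fluorescing, and elute. This often removes dye better too, because hydrophobic dyes ride through desalting columns in micelles. For untagged protein, use ion exchange, or size exclusion if you can tolerate dilution. Dialysis clears micelle-bound dye slowly.

Before calculating labeling efficiency, scan an unstained gel for fluorescence. Leftover free dye runs near the front and would inflate your estimate.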